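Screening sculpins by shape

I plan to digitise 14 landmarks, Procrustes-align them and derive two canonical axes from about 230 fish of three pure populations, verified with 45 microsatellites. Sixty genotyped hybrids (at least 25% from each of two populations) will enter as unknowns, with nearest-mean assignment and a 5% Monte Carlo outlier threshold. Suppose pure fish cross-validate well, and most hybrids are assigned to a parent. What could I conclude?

Fourteen two-dimensional landmarks leave 24 shape dimensions after alignment. Your two canonical axes capture the differences among the three pure means, but discard the other 22 dimensions. Hybrids could differ strongly in those directions, for example through new combinations of parental traits, and still project onto a parent. An outlier test on the same axes would miss this too, and good cross-validation of pure fish does not test it.

Nearest-mean assignment also gives every fish a pure label unless it is rejected, so intermediate hybrids can pass if the parental clouds are broad. To learn whether hybrids are distinctive, compare them with the parents in the full shape space, accounting for size, and cross-validate an analysis with hybrids as a fourth group.

You could conclude that this screen separates pure populations but misses most hybrids, so genotyping is still needed. You could not conclude that hybrids have parental body shapes, only that most fall within parental variation on those two axes.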